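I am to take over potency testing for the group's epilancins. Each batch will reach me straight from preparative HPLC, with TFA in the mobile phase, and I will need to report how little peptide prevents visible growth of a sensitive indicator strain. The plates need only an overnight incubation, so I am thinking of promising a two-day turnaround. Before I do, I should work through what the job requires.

Two days would only let me dry the peptide and dissolve it in water, and an epilancin prepared like that looks much less potent than it should. Drying leaves trifluoroacetate on the basic residues, which is probably why. What I need is time for an HCl exchange. It is known to help epilancin 15X, and it is my best option for the others, even if their gains differ.

After diluting and lyophilizing the fractions, I'll add 2 mM HCl at about 3 mL per mg, freeze in liquid nitrogen and lyophilize overnight. I'll go through that acid cycle at least three times. Much stronger acid is no shortcut, since it can harm the dehydroamino acids.

Then I'll dissolve the solid in sterile water, confirm the intact mass and measure the concentration, because I will have lost material and changed the salt. My plates will run in twofold steps from 20 to 0.01 µM.

I'll handle all batches alike and tell the group to allow four to five days of preparation before each assay.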